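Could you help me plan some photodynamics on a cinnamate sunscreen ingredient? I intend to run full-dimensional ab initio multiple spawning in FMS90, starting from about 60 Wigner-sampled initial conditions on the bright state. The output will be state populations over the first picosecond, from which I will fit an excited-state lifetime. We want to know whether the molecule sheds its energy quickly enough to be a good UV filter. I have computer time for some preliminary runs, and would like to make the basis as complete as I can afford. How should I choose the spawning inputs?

A hasty calculation could make your filter look slower than it is, and pass off the longer lifetime as the better-converged one. The tempting move is to raise omax so that fewer new functions are discarded as redundant. But FMS90 uses that number twice. A child must overlap its parent by more than omax at the spawning point, and after back-propagation it must overlap the existing functions by less than omax. Easing the second test makes the first harder to pass.

In a two-dimensional butatriene cation model, both 0.9 and 0.1 lose useful children and slow population transfer. What such extremes do in a full-dimensional molecule is not established, but staying away from them costs you almost nothing.

1. Start with omax at 0.6, and regard about 0.4–0.6 as your working range.

2. Set poptospawn, the minimum population a function needs in order to spawn, to 0.01 or below. Values above 0.1 trap population in the model.

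3. Choose a subset of your initial conditions and rerun it with successively lower values of the coupling threshold, csthresh, until the populations stop changing. Give this step most of your spare computer time, because a poor csthresh can shift populations more than omax does.

4. With that csthresh, run the same subset at omax 0.4, using identical positions and momenta. Overlay the populations on those from 0.6, and count accepted and rejected spawns in both sets. Norm and energy conservation will not tell you that a spawn is missing.

5. If the curves differ, confirm the difference with more initial conditions and find which test is rejecting children. Try a lower omax if it is the parent test, or a higher one if it is the redundancy test.

6. If the curves agree, keep 0.6, run all 60 initial conditions, and fit the lifetime from those.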